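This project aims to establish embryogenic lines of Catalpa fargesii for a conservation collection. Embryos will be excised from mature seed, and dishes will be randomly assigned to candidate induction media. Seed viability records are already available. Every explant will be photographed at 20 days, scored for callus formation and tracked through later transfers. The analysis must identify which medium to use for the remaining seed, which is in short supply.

The primary outcome will be the proportion of explants bearing green, compact callus. Yellow and brown callus will be tabulated separately, since pooling could reward tissue that later dies. Mature embryos of the related C. bungei tend to yield only brown callus on 2,4-D with little cytokinin, while cytokinin-rich media give green callus that can later turn embryogenic. Whether C. fargesii behaves alike is uncertain, so a 2,4-D control will be included and any yellow callus followed.

Candidates will be MS with 0.2 mg/L naphthaleneacetic acid (NAA) and 1.0, 1.5 or 2.0 mg/L benzyladenine (BA), each in three replicates of about 27 explants. Replicates will be the units of analysis, and lower browning will break near ties.

Embryogenic status will be judged only after passage on DKW (2.0 mg/L BA, 1.0 mg/L zeatin, 0.1 mg/L NAA) and then 1.5-strength MS (1.5 mg/L BA, 0.2 mg/L zeatin, 0.1 mg/L NAA). Earlier assessment would reject useful tissue. Overall yield will be the product of the three stage proportions, and the final choice will require confirmed embryos.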